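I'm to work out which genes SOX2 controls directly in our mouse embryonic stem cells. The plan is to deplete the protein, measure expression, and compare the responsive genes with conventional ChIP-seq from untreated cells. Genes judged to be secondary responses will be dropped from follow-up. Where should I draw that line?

I can't draw it at the edge of the peak list. Conventional ChIP misses some occupied SOX2 sites, mainly in closed chromatin, so I need to look beyond start sites and open regions. What most of those sites do is still unknown, so I'll concentrate on genes that respond to depletion.

First I'll count how many independently established targets our map finds, which tells me how much weight a blank deserves. Then I'll check the missed ones, along with my motif-bearing responders, in a second good ChIP dataset. That may fill many gaps, but two blanks won't prove a site empty.

Responders with a proximal motif stay on the list, though I can't say how reliably the motif alone marks binding. UV footprinting could test sites with adjacent pyrimidines. I'd compare damage in cells and naked DNA over captured regions, score it with a classifier trained on known sites, and check that depletion erases the footprint.

If known targets keep going undetected, I'll drop no candidate as secondary until its motif has been footprinted or mutated.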